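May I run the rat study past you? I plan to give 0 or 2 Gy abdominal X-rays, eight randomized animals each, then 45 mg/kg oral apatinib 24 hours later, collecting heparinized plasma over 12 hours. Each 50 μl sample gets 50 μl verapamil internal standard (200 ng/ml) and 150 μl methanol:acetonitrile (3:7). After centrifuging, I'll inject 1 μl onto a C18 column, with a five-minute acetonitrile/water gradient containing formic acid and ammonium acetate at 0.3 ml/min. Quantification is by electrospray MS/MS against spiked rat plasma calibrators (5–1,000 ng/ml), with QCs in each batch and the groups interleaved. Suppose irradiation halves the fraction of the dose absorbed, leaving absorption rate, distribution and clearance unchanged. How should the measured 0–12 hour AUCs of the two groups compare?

With linear kinetics, plasma concentration at every time is proportional to the amount absorbed. Halving that amount without changing absorption rate, distribution or clearance halves the whole curve, so stopping at 12 hours does not affect the ratio. The question is whether the assay preserves that proportion.

Protein precipitation leaves phospholipids and salts that could alter ionization, and verapamil may not track apatinib exactly because the two need not co-elute. However, the calibrators are also in rat plasma, so suppression common to all samples is calibrated out. Only a difference between irradiated and control plasma would distort the comparison, and hiding the effect would require roughly doubling the apatinib-to-verapamil response in the irradiated group. Each sample is diluted fivefold, so a 1 μl injection carries only 0.2 μl of plasma onto a gradient separation. With so small a load, changes in plasma composition a day after 2 Gy might plausibly cause a bias of several percent, but a twofold one is very unlikely. Interleaving and QCs also guard against drift from material accumulating on the column.

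The calibration range is the other consideration, since peak concentrations after 45 mg/kg could approach or exceed 1,000 ng/ml. If the response flattened there, control peaks would be underestimated more than irradiated ones, narrowing the difference. This would have to affect much of the AUC to matter, and over-range samples are readily recognized and rerun after dilution in blank plasma. Late samples below 5 ng/ml would contribute very little area.

The irradiated group's measured 0–12 hour AUC should therefore be about half the control value, with Cmax also about halved and with time to peak and terminal half-life unchanged. Variation between rats will move the observed ratio around 0.5, but the method as described should report the reduction faithfully.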